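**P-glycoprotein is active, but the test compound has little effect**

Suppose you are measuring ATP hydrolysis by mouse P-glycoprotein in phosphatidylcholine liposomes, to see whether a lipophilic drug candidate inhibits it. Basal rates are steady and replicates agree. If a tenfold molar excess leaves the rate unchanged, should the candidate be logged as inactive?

Test the lipids first. A bilayer that supports activity can conceal inhibition: G907 inhibits bacterial MsbA at tenfold excess in POPE/POPG, yet substantial inhibition in DMPC/DMPA requires around 300-fold. Whether P-glycoprotein and your compound behave similarly is an open question.

Prepare your usual liposomes alongside ones resembling mammalian plasma membrane. Assay both with vehicle and 10-, 100- and 300-fold excesses, using identical lipid-to-protein ratios, temperatures and preincubation times. If both stay flat, check compound and assay. If both respond early, keep phosphatidylcholine. If the native-like liposomes need much less compound, adopt them.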